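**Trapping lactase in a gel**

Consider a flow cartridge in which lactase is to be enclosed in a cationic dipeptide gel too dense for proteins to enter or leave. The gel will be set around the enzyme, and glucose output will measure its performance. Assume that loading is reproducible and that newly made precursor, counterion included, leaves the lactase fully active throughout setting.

Scaffolds need to be formed and isolated beforehand when their fresh precursor inhibits the cargo, as some cationic dipeptide conjugates do with bacterial RubisCO. Here the complete precursor is harmless over the whole setting period, so that concern does not apply. A finished gel would also exclude the lactase.

Mix the enzyme with freshly dissolved precursor, cast it, and let it set. Rinse away untrapped protein, supply lactose, and multiply the steady outlet glucose concentration by the flow rate to obtain output. Form this gel around the enzyme as planned.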